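A gadolinium contrast agent carrying a short peptide can be more potent, molecule for molecule, in a concentrated tube than in a dilute one, probably because the molecules associate. One straight line through all the tubes forbids this variation, and so overrates the agent at tissue concentrations.

A two-state analysis of protein unfolding also forbids something, namely that parts melt separately. When a modification steadies one loose helix, the analysis can credit the whole protein with the gain, probably because distinct transitions blur together. What a model excludes gets counted as something else.

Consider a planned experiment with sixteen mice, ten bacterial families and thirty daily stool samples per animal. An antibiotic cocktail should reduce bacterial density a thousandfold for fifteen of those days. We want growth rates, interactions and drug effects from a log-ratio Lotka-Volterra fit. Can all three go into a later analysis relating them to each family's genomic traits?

This fit excludes changes in community size, so their influence must be credited elsewhere. Load is held constant, as potency was, and the growth rate probably collects what doesn't belong to it, as global stability did. Its error has no established direction, and trait associations could be either invented or missed.

The algebra points to the interactions, since only they are multiplied by load. In practice, on sparse evidence, drug effects are the most robust, interactions come next, and growth rates can bear no relation to absolute estimates.

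Weigh the pellets and measure total load by qPCR. Scale the totals to a mean of 1 and find their variance. If it is around 1 or higher, as this design suggests, carry forward the drug effects and stronger interactions cautiously, but take growth rates from an absolute fit.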